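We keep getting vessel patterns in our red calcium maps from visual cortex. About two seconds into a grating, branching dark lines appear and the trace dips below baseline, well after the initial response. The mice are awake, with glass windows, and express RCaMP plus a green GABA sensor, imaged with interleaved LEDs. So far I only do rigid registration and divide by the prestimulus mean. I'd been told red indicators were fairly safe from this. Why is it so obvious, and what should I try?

This is almost certainly hemoglobin absorption. Vessels dilate a second or two after visual cortex activates, and the extra blood dims your fluorescence as the calcium response fades. Red indicators are only partly protected: emission beyond 600 nm escapes fairly well, but excitation around 560 nm is strongly absorbed. RCaMP's modest responses are easily overwhelmed, and neither registration nor baseline division removes a stimulus-locked absorption change.

Start with your existing data by comparing trial averages over arteries, veins and nearby tissue. Dilation gives lines that darken and widen, usually in both channels, whereas residual motion gives paired bright and dark edges and calls for better registration. Split trials by running or pupil size too, since arousal also dilates vessels. Real suppression could contribute to the dip, but wouldn't follow branches.

The best fix is to interleave reflectance frames at about 530 and 625 nm, if your emission filter passes them, aiming for at least 10 Hz per channel. Use these to estimate oxy- and deoxyhemoglobin changes with a modified Beer-Lambert model, then correct each indicator at its own excitation and emission wavelengths. If you can add only one LED, choose 530 nm, which tracks total hemoglobin, and regress its fractional change out of each pixel. Successful correction should fade the vessels while preserving the early response.

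For recordings you already have, mask the large vessels and measure roughly the first 500 ms after onset, treating later signals cautiously because the tissue between vessels is affected too. Avoid regressing red against green, since calcium and GABA share real activity. In new sessions, leave 15 to 20 seconds between gratings for vascular recovery. If a dip survives correction, a mouse expressing GFP and mCherry will show how much artifact your pipeline leaves. If vessels persist and you use a 565 nm LED with a multiband emission filter, try a 450 nm longpass on that LED. Its secondary violet peak can leak through the excitation filter and add blood-sensitive green fluorescence to the red frames.

Check the GABA channel especially carefully. Its true signal is probably smaller and its artifact larger, so an apparent fall in GABA could be entirely blood.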